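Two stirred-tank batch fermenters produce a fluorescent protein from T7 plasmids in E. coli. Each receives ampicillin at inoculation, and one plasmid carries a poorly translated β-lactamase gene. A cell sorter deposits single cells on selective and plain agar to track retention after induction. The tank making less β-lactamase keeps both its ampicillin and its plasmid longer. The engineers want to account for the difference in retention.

Retention falls as plasmid-free cells outgrow producers. Making less β-lactamase can slow this by easing the producers' burden or by prolonging inhibition of their competitors.

Write the gain, new minus original retention, as B + S, where S is whatever depends on ampicillin. These tanks reveal only the sum. Repeat both induced runs without ampicillin, making S zero, to obtain B. Subtract at matched times to obtain S.

Equal gains put S near zero, as can happen when the drug disappears early in production. Lower burden then becomes the likely, though unproven, cause.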